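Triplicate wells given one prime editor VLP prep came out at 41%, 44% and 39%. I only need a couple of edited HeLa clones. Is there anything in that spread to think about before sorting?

No, that's ordinary variation between wells, and about 41% is plenty for getting a couple of clones. Pool the wells, or take the healthiest, and go ahead with sorting.

How many clones you screen depends on the genotype you need. Assuming those figures are sequencing reads, they describe alleles, and HeLa often has three or more copies of a locus. With three copies editing independently, about 80% of cells would carry at least one edit and 7% would be fully edited. The fully edited share is often higher in practice, because cells that take up plenty of editor tend to edit several copies.

- Sort live single cells into two or three 96-well plates, at least three days after treatment. A 100 µm nozzle and 150 µl of medium per well, up to half of it filtered conditioned medium, help recovery.
- Freeze the remaining pool so that you can sort again without making more particles.
- Mark wells with a single colony during the first week, then split them for expansion and genotyping at two to three weeks.
- Screen about 12 clones if any edited allele will do, or 40 to 60 if every copy must be edited.
- Use Sanger sequencing for the first pass, then confirm finalists by amplicon sequencing, since one unedited or indel allele among several can be hard to call from a trace.

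If sorter time is awkward, limiting dilution at about 0.5 cells per well works well for HeLa, with an extra plate or two to make up for empty wells. Should you recover only partially edited clones, treat the best indel-free one again and reclone it.

Keep a spare edited clone and a couple of unedited ones from the same sort. HeLa clones differ enough that you'll want those controls when interpreting a phenotype.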